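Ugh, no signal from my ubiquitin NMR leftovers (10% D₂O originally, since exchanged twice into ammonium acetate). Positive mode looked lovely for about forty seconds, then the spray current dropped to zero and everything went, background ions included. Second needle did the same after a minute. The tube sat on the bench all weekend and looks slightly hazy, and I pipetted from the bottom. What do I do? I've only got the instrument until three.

Your needles are almost certainly clogging. The haze is probably aggregate or microbial growth from the weekend, and pipetting from the bottom picked up the worst of it. Those forty good seconds suggest that there's plenty of soluble protein and your settings are fine.

Spin the sample at top speed in a microcentrifuge, around 16,000 g or more, for ten minutes, cold if possible. Move the upper half to a clean tube, staying well clear of the bottom even if you can't see a pellet. Load 2 to 3 µL into a fresh needle with a new loading tip, flick out any bubbles and use the same settings. If you have signal to spare, dilute to about 5 µM with fresh ammonium acetate, which also makes clogging less likely.

While it spins, spray clean ammonium acetate from another needle. If that runs steadily for a few minutes, the sample is the culprit. If it dies too, look for a bubble at the tip, then check the electrical contact. The wire needs to reach the liquid, or the coating needs to be intact and touching the holder. Too much voltage can burn the coating off, so stay just above where the spray starts.

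Should the spun sample still block, pass it through a rinsed 0.22 µm low-binding spin filter, or clip the needle slightly wider and accept a few more adducts. If time is running out and you only need the mass, dilute some into 50:50 water and acetonitrile with 0.1% formic acid, spin again and spray it denatured.

Start acquiring before you turn on the voltage, because even forty seconds is often enough for ubiquitin. If you were recording earlier, sum those scans now, as you may already have what you need. Expect about 8,565 Da unlabelled, or about 8,670 Da with uniform ¹⁵N, and check for smaller, clipped species after that warm weekend.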